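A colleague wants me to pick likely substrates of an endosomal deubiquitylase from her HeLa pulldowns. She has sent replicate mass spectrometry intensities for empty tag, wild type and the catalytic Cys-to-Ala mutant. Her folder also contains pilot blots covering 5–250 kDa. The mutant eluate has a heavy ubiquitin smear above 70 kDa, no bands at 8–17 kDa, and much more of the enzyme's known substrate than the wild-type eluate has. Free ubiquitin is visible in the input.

Can I trust this mutant as a trap? Such mutants can lose substrates when free ubiquitin apparently occupies the active site, and the warning is strong mono- or di-ubiquitin in the mutant pulldown. Her blot covers that region and shows neither. The smear and the extra known substrate indicate that trapping works here.

I'll do the usual analysis, taking proteins enriched over empty tag and ranking them by bait-normalised log2(mutant/wild type), highest first. The leading candidates can go forward to binding and deubiquitylation tests.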